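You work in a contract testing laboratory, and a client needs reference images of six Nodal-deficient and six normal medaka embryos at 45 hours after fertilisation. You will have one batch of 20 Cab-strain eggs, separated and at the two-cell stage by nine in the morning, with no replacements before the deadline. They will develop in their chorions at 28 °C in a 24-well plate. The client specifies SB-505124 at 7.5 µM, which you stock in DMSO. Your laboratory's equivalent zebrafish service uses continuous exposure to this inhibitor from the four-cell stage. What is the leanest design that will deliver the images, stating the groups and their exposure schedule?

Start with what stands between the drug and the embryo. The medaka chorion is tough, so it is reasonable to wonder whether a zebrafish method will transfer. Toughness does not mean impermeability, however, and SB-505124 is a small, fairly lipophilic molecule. What if it enters perfectly well, but the young embryo cannot tolerate it? With one batch, you would lose the whole job. Nodal does its main patterning around the blastula and early gastrula stages, so you have room to start later than four cells, provided you do not wait for gastrulation.

Still, principles give no warning that a schedule safe in zebrafish should fail here. It took experimental work on medaka to find that they tend to disintegrate when this inhibitor is added before the blastula stage, while a blastula start gives the expected somite loss and frequent cyclopia. Support for this is limited and the cause is unexplained. With surplus eggs, a few dosed during cleavage beside a few dosed at blastula would show it.

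Use two groups of ten in their chorions, one for 7.5 µM SB-505124 and one for matched DMSO. Given the risk from earlier exposure, start both at early blastula, around six to eight hours after fertilisation, checking morphology first. Continue at 28 °C until 45 hours and image six from each.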